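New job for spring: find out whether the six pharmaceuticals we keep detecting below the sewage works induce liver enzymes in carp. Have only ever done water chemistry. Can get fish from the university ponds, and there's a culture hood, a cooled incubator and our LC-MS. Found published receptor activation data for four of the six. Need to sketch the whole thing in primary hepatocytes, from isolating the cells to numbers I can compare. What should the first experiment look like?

Start with a pilot showing that your cells respond to a known inducer, using EROD, a simple CYP1A activity assay. Arrange animal ethics approval now, and try to learn the isolation from a fish lab, because carp liver is diffuse and awkward to perfuse.

1. Acclimate fish for two weeks at about 20 °C. Choose juveniles, since spring spawning hormones alter enzyme levels.
2. Kill humanely and dissect out the liver, avoiding the gut and gall bladder. Mince, wash in calcium-free Hanks' with 0.5 mM EGTA, then digest for 20 to 30 minutes in 0.5 mg/mL collagenase IV in Hanks' with calcium.
3. Filter through 70 µm mesh and wash three times, spinning at 50 to 100 g for three minutes. Aim for 85% viability by trypan blue.
4. Seed about 400,000 cells per well in collagen-coated 24-well plates, in L-15 with antibiotics and 5% serum. Leave overnight at 20 °C without CO2.
5. Expose triplicate wells to 0.01 to 3 µM beta-naphthoflavone for 48 hours in serum-free medium, renewed daily. Keep DMSO at 0.1%, including controls.
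6. Rinse, add 2 µM ethoxyresorufin with 10 µM dicoumarol, and measure resorufin formed over 15 to 30 minutes by fluorescence (535/590 nm) or LC-MS. Report pmol per minute per mg protein.

Once you reliably get about fivefold induction or better, test all six drugs at six tenfold steps upwards from river concentration, with a resazurin viability check. The receptor data can guide dosing, but shouldn't rank or exclude anything, as human and carp receptors can respond differently. Even a strong activator of the fish's own pregnane X receptor (PXR) can induce less than a weaker one, possibly because hepatocytes metabolise it. Use your LC-MS to confirm exposure concentrations in fresh and day-old medium, and renew more often if a drug is disappearing.

EROD alone misses other pathways, so add testosterone 6-beta-hydroxylation for CYP3A-like activity and freeze spare wells for qPCR, since enzyme inhibition can hide induction. Try 0.3 to 3 mM phenobarbital as the CYP3A positive control. Fish lack CAR, the receptor it mainly acts through in mammals, but it still induces this activity in zebrafish hepatocytes, probably through PXR. Carp may differ, so check response and viability in your pilot.

Use four to six fish, each as one replicate. Compare fold change over each fish's own control, and the lowest effective concentration against your river levels.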